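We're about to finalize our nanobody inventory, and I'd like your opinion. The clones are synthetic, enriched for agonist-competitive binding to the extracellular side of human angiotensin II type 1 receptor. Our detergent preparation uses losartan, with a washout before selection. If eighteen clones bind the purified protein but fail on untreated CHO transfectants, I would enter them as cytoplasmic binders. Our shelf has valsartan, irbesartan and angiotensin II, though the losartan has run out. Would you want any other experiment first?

Order more losartan and hold off on those entries. Extracellular clones from such a selection can be invisible on cells until the right antagonist occupies the receptor. Your shelf drugs cannot stand in for the purification ligand, because changing even one functional group can eliminate binding. They still belong in the experiment, as a clone may depend on an antagonist that played no part in its selection.

1. Split the transfectants among buffer, losartan, valsartan, irbesartan and angiotensin II. Do likewise with receptor-negative CHO cells.

2. Allow 30 minutes at 4 °C in 50 µL, with ligands at 10 µM.

3. Add 50 µL of 500 nM nanobody and leave for one hour.

4. Include the matching ligand at 5 µM whenever you wash or resuspend, and analyze the receptor-expressing gate.

For clones that remain dark, verify ligand saturation and staining by a known binder. After that, higher concentrations, bivalent versions or permeabilization are reasonable first attempts.

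Enter specific positives from any condition as extracellular and titrate them with and without drug. Leave the epitope field open for the others.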